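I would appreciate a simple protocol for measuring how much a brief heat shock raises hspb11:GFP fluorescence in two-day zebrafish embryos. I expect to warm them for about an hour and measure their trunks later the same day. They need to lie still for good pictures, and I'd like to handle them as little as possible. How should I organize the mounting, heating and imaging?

Most people would anesthetize and mount the embryos first, then heat them in place. That gives a false negative, because routine tricaine during the heating hour abolishes this reporter's response. The drug probably removes the muscle activity through which mild heat acts.

Do the mounting last. Heat the embryos for one hour at 37 °C in anesthetic-free medium, keeping unheated siblings for comparison. After four to five hours at rearing temperature, expect clear induction. Only then add tricaine, mount both groups alike, and image them with the same settings.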